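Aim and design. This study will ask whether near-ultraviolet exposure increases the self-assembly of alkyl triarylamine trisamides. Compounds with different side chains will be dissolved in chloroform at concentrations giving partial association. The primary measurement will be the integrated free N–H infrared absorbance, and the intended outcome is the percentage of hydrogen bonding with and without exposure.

Controls. Each solution will be divided into exposed and shielded portions. Both will undergo FTIR and UV-Vis-NIR measurement immediately after exposure, at a common age and temperature.

Assignment. Additional free N–H loss with new absorption near 1566 cm⁻¹ and 820 nm will mark a sample as oxidised. Growth near 3200 cm⁻¹ will be assigned to photo-oxidation products, and growth near 3290 and 1655 cm⁻¹ to ordinary stacks.

Calculation. We will evaluate α = 1 − A/A₀ from the sample's free N–H area, A, and that of the fully dissociated neutral compound, A₀, at equal concentration and path length. Oxidation itself depletes this band, so reading α directly as bonding risks reporting assembly that never occurred. Results for oxidised samples will therefore read "X% bonded in the dark and no more than Y% after exposure".

Radical counts. No EPR correction will be applied. Depletion greatly outstrips the few percent of radicals detected, conceivably through association of each radical cation with several neutral molecules.

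Decision rule. Oxidised samples will proceed to small-angle scattering to look for large, persistent objects. We will describe a compound as assembling under light only where structural measurements show growth relative to its shielded portion.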